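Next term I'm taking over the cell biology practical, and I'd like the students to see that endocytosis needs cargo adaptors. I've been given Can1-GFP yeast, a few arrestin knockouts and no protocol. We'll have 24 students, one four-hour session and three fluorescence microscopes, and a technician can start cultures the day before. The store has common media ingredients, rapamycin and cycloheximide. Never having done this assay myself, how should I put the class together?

Have twelve pairs compare coded wild-type and bul1 bul2 double knockout cultures, with and without cycloheximide. Wild type should move Can1-GFP to the vacuole, while the mutant keeps a brighter rim. If you lack that double, use art1 (ldb19) and replace the drug with 5 mM arginine. Skip rapamycin. Rehearse once, checking the timing and that every strain carries the reporter, since adaptor requirements may differ outside Sigma1278b.

Ask the technician for several overnight dilutions at 30°C in ammonium minimal medium, and use those nearest OD 0.4. Avoid proline medium, where cycloheximide can bypass these adaptors. Omit arginine, lysine and histidine, whose transport can let Art1 replace Bul1/2. Strains needing lysine or histidine better suit the arginine version. A GAL-driven reporter needs galactose induction, then glucose an hour beforehand.

Add cycloheximide yourself (it's toxic) to 50 µg/ml at the start, and teach while the cultures shake and students practise focusing. From two hours, give each pair a 20-minute microscope slot to photograph all four samples, then score 50 cells each and pool the results. Keep your rehearsal images as backup.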